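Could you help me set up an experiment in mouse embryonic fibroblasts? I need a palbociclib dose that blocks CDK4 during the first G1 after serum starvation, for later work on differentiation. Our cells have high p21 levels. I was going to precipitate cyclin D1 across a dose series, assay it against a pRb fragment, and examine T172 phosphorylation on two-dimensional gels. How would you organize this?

A quick reading of that series could make you reject a dose that works. Cyclin D1 precipitates can keep their activity and T172 phosphorylation while CDK4 is inhibited inside the cells. Your washes should remove the reversible drug. Also, although most cyclin D1-CDK4 in untreated p21-rich cells carries p21, palbociclib appears to leave the active complexes p21-free. The cyclin antibody still collects them, whereas a p21 antibody shows a loss. Here is the plan I would follow.

1. Run a DNA-labeling time course and pick a harvest before S phase begins.
2. Titrate palbociclib around 250 nM against whole-lysate phospho-pRb divided by total pRb, using an antibody validated for the mouse equivalent of T826. Choose your dose from this curve.
3. Divide each vehicle and treated lysate among cyclin D1, cyclin D3 and p21 antibodies. Assay kinase activity and blot each precipitate for CDK4, cyclin and p21.
4. On your gels, identify the most acidic CDK4 form, which is phosphorylated at T172, and divide it by total CDK4. Divide activity by recovered CDK4 too. Keep the recovery figures, since ratios conceal movement between pools.
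5. Treat another culture with roscovitine throughout stimulation. In p21-expressing cells it should lower cyclin-bound T172 phosphorylation, showing that you can detect a decrease.
6. Remove p21 from treated lysate by immunodepletion, then precipitate cyclin D1 from what remains. The active kinase should still be there.

If cellular pRb phosphorylation drops while the cyclin precipitates hold steady, keep your dose. A decrease in the p21 precipitate adds support, but CDK2 and CDK7 inhibitors produce that too.

The evidence for this behavior is qualitative and comes from a single human colon carcinoma line, so let these comparisons establish whether your fibroblasts share it. Check again if you extend treatment for the differentiation work.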